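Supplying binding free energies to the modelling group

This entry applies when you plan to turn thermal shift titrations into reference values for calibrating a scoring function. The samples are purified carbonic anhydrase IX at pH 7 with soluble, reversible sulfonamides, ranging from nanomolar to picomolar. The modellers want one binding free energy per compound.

1. Where Tm levels off at 1:1, fit the depletion model through only the ligand-free and equimolar points, and hold that Kd as preliminary. Some picomolar sulfonamides produce this shape, and fitting it all understates affinity, miscalibrating the scoring function for the best compounds. Fit curves that follow the model normally.

2. Verify the shape out to 20 equivalents beside a weaker reversible binder, using 5–10 µM protein, constant solvent and 1 °C/min. If both level off, troubleshoot, because the assay itself is suspect.

3. Retitrate near pH 5, weakening binding until the complete curve fits. Measure a new ligand-free Tm, because stability varies with pH.

4. Multiply each Kd by the deprotonated sulfonamide fraction and the protonated zinc-bound water fraction, calculated from their pKa values. This gives intrinsic constants, which should be independent of pH.

5. Require agreement within about twofold. A mismatch or a lingering plateau leaves the value unconfirmed, so send that compound for a different assay.

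6. For accepted values, calculate ΔG = RT ln(intrinsic Kd/1 M) at one reference temperature so that compounds are comparable, and release them as intrinsic free energies.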